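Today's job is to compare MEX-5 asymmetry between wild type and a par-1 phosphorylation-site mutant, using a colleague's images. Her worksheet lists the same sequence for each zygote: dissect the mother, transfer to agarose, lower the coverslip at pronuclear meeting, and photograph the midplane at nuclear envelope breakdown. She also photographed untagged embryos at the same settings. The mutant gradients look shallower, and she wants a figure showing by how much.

I would worry about the mount if these mutants had been compressed while establishing polarity, since that can make weak gradients variable. But her coverslips went on at pronuclear meeting, after that period, so I can analyze the whole set normally.

I will average a wide stripe down each embryo, scale it to length, and read fixed anterior and posterior windows. After subtracting the untagged background from both, I will divide anterior by posterior. The figure will show every embryo and the difference between genotypes with its confidence interval.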